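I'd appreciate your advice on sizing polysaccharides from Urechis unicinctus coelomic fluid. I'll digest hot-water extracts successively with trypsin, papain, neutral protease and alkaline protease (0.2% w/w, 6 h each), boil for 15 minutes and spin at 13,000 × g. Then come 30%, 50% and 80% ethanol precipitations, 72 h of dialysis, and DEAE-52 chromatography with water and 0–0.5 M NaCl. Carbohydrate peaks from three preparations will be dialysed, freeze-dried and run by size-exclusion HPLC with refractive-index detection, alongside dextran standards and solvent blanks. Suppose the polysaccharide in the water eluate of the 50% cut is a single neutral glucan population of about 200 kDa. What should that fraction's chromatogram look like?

You should see one main, roughly symmetrical peak, fairly broad because polysaccharide chains vary in length. On a suitable column it will elute around the position of a 200 kDa dextran, or somewhat later if the glucan is highly branched and compact, so report its size as dextran-equivalent. Any late salt or solvent disturbance should also appear in the blanks.

Refractive index also detects protein, so could leftover protein add a peak? It would need to be an appreciable share of the fraction's mass. Four digestions reduce most native protein to peptides, and the enzymes themselves total only 0.8% w/w. Boiling and spinning remove denatured protein, ethanol fractionation and dialysis remove small peptides, and DEAE retains most remaining acidic material. Any surviving protease, at roughly 20–40 kDa, would be a trace eluting after the glucan, too little to shift or mimic its peak.

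The straightforward expectation holds: all three preparations should give a single dominant glucan peak at essentially the same retention time.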